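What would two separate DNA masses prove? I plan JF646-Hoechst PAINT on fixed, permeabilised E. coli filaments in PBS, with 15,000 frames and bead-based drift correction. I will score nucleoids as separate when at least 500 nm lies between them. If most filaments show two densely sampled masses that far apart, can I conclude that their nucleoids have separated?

Best answer. Drift would be most people's worry, but your beads take care of it. You are also using a default medium, which can leave a dye dimmer than it need be and its positions less certain. These probes do give more photons in Tris with cysteamine than in PBS, without appreciably shorter binding events. For the JF503 version, precision goes from about 18 to 12 nm.

That changes a conclusion only when the feature approaches the localisation error in size. Your PBS probably does cost photons, but errors of tens of nanometres cannot open a 500 nm gap in densely sampled DNA. Keep the PBS, and report those nucleoids as separated.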